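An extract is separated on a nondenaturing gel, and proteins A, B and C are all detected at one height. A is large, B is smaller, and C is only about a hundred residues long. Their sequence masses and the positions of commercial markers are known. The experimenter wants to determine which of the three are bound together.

A particle's position depends on its size, shape and charge. The signal for C at any height is the sum over all C-containing particles that arrive there. Shared height therefore establishes only shared mobility.

Adding masses assumes that these particles migrate like the markers. If C is disordered, ABC may travel far above its mass, while an oligomer of C arrives beside AB. All three proteins then appear together with no ABC in the band. This is the probable reading of SDHA, SDHAF2 and SDHAF4 at 100 kDa wherever SDHAF4-bound SDHA runs near 150 kDa.

Since the positions cannot be reliably calculated, they must be measured. Titrate purified A, B and C separately, looking for native ladders that SDS collapses. Run verified, chilled AB, AC, BC and ABC, where they form, next to the sample. Blot throughout and retain matching candidates. Detergent and lipid also contribute to membrane particles, so equalize them or spike before rejecting those.

Finally, require agreement from knockout, rescue and co-immunoprecipitation. Laboratories see differing behavior, so establish these positions locally.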